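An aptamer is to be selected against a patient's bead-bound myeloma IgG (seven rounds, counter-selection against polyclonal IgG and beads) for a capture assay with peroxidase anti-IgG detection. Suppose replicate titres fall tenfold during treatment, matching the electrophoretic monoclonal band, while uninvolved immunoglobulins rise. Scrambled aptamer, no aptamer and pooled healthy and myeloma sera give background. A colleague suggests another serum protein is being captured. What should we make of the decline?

This assay gives colour only when something is both captured by the aptamer and recognised by anti-IgG. A non-IgG serum protein would therefore be invisible unless it carried IgG with it. The realistic alternative is normal polyclonal IgG, which counter-selection should have disfavoured.

Could the patient's normal antibodies nevertheless be producing the signal? If so, healthy pooled serum should react, and the titre should rise as the uninvolved immunoglobulins recover. Instead, the pool is blank and the titre falls tenfold. The scrambled and no-aptamer controls also exclude general stickiness, while the myeloma pool shows that an abundant paraprotein alone is not enough. The colleague's protein would have to be peculiar to this patient, contain or bind IgG, and decline in step with the band measured independently by electrophoresis. The monoclonal antibody used for selection already fits that description.

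The decline should be read as a real, roughly tenfold fall in the patient's circulating monoclonal IgG, consistent with a response to treatment.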